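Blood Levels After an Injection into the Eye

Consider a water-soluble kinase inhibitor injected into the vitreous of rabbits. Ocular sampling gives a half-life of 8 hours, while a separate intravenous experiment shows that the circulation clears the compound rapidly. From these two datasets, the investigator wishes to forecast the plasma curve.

The customary model empties the vitreous straight into blood, overlooking a possible intermediate stage almost as slow as vitreal loss. That stage can halve the peak and postpone it from about 2 hours to 10–24. Other drugs peak early, and laboratories disagree, so test your own compound. Simulate both direct entry and the chain vitreous → transit → plasma, with successive first-order rates k1 and k2, initially equal. Sample closely from the first hour through 24 hours, continuing to 48. Then fit k2 to those plasma concentrations, holding the measured vitreal and systemic rates constant.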